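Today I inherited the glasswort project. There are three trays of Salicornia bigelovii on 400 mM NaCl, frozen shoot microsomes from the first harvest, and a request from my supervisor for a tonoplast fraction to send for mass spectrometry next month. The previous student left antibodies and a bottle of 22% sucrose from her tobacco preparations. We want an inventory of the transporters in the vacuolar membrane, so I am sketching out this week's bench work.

First I must find the tonoplast on a continuous gradient, before I discard any fraction. In these shoots it is expected near 26–31% (w/w) sucrose, about 1.11–1.13 g/mL. If I used that bottle as a cushion, most of the membrane I want would end up underneath the band I collected.

I'll pour 20–45% gradients and spin the microsomes overnight, about 14 hours at 100,000 × g and 4°C. In the morning I'll cut twelve equal fractions and take refractometer readings. The expected range was only inferred from fraction positions, so my readings win if they disagree.

Every fraction gets blotted for V-ATPase, with P-type H⁺-ATPase and PsbA to track plasma membrane and thylakoids. Loading equal volumes will let me divide each V-ATPase signal by the sum and see where most of it lies. I also need mitochondrial and endoplasmic reticulum markers, or their proteins could slip into my inventory unnoticed.

Then I'll pool the peak. For the next harvest, I'll keep the buffers identical and collect between two steps that closely flank it.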